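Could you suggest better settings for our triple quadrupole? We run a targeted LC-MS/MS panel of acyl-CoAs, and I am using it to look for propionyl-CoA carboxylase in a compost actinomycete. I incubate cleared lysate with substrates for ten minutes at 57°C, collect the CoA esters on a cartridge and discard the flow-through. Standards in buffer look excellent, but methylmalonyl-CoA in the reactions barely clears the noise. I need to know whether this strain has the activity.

Before retuning anything, look for free methylmalonate. At 57°C, lysate may hydrolyze methylmalonyl-CoA nearly as fast as the carboxylase supplies it. Your transitions select intact CoA esters, so they miss the released acid just as a UV detector would, and your cleanup may be discarding it. Adding succinate to the panel would not settle the matter, because the ester can break before it reaches the mutase.

Set up fresh reactions in 100 mM Tris at pH 7.8, with 40 mM NaH¹³CO₃, 1 mM propionyl-CoA, and ATP, MgCl₂ and dithioerythritol at 5 mM apiece. Prepare one control without ATP and another without propionyl-CoA. Keep the temperature at 57°C and quench samples at 0, 5 and 10 minutes, avoiding hot acid, which can strip a carboxyl group from malonates.

Skip the cartridge and blow the samples dry with nitrogen. Add MTBSTFA and anhydrous acetonitrile in equal volumes, hold at 70°C for 30 minutes, and take them to a GC-MS.

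Inject methylmalonate and succinate standards first, as these isomers must be told apart by retention time. In the methylmalonate peak, integrate m/z 289 for the unlabeled [M−57]⁺ ion and 290 for the labeled one. Natural isotopes contribute about 24% of the 289 area to 290, so get the exact proportion from your unlabeled standard and subtract it. An excess that grows only in complete reactions shows activity. A rate would also require calibrated recovery and measurements of surviving ester and later products.

This approach has had little testing across organisms, so also add authentic methylmalonyl-CoA to hot lysate and follow its decay. With k = 0.693/half-life, your panel sees (1 − exp(−kt))/(kt) of steadily formed product. Should the ester prove stable, your panel is suitable and the fault lies elsewhere. Should it disappear with no methylmalonate appearing, trace the downstream metabolites.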